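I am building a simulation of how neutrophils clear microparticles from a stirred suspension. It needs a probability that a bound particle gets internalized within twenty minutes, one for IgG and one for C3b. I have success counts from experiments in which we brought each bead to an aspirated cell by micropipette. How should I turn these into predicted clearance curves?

Remeasure those inputs first. Pipette delivery can overrate C3b, so your curves could exaggerate its clearance, and no general correction factor is available. Shake cells for twenty minutes with Atto647-oligonucleotide beads at matched, subsaturating coatings. Chill, split, and treat one half with the complementary quencher oligonucleotide. From background-subtracted cytometry means over all neutrophils, compute (Q/U − r)/(1 − r), where Q/U is quenched over unquenched cell fluorescence and r is the free-bead equivalent. Fit your model to this internalized share of associated particles, donor by donor, and treat binding separately.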